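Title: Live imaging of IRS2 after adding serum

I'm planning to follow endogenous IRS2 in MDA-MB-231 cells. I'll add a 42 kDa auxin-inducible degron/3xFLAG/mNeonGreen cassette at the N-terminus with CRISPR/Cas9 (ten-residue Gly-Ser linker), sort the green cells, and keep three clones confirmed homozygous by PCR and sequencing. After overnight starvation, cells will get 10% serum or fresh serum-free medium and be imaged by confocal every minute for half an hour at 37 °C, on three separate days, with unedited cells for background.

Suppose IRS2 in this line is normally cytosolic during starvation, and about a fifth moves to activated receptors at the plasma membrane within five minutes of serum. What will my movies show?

I first wonder whether the tag will interfere, since fluorescent fusions rely on a dispensable terminus and IRS2 docks through PH and PTB domains near its N-terminus. Those are independently folded modules that do not need a free amino end, though, and the flexible linker should leave them accessible. The degron should also be essentially inert without auxin and its plant receptor.

Next I consider brightness, because translocation imaging grew up on overexpressed proteins. Endogenous IRS2 will be dim, but cells that can be sorted as green, with every allele tagged, should be measurable over 30 gentle exposures. Giving the unedited cells serum too will account for its autofluorescence.

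Would a fifth be visible? With roughly one micrometre of cytoplasmic depth per unit of membrane area, concentrating that fraction into an optically blurred band about 0.3 micrometres wide adds a signal approaching that of the cytosol. It should show best where the membrane runs vertically.

I expect my movies to show diffuse cytoplasmic fluorescence during starvation, followed within about five minutes of serum by a modest, probably patchy rim and a cytosolic drop of up to about 20%. Most fluorescence will stay cytoplasmic, and the serum-free controls should change little. A membrane marker would help me separate recruitment from ruffling.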